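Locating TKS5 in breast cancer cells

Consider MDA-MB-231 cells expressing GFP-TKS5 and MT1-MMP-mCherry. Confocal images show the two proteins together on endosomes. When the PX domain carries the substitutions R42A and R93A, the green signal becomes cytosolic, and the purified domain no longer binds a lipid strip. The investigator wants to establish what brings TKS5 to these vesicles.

These observations leave the lipid contribution open, because the two arginines do different jobs. R42A removes detectable lipid binding, yet MT1-MMP association and most recruitment survive. R93A spares most lipid binding, yet association and recruitment disappear. Combining them makes a modest lipid input appear indispensable.

Begin by testing each single mutant on lipid strips and by co-immunoprecipitation with MT1-MMP, using both full-length TKS5 and its PX domain. Then quantify intensity in segmented endosomes at matched expression of both proteins.

Next, challenge each input independently. Image wild-type TKS5 while removing PI3P with 6 µM SAR405, which acts within 15 minutes and should spare the invadopodial pool. Separately, express tailless MT1-MMP in knockout cells, where no endogenous copy can mask the deletion. Accept a role for both inputs when these tests agree with the mutants.

This picture rests mainly on cancer lines overexpressing MT1-MMP, so repeat it at native levels before generalising. Strips may overlook weak bilayer binding, and the protein association may be indirect.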